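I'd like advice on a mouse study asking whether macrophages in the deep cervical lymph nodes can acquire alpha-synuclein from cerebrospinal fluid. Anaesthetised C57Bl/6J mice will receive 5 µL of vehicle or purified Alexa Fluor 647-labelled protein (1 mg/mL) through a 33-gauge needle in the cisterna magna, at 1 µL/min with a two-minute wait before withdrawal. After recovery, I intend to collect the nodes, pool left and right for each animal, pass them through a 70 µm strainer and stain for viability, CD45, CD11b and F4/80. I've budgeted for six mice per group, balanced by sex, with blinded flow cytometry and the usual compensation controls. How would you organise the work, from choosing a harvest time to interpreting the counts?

Harvest time is best set with a small pilot at roughly 1, 2, 6 and 24 hours. Soluble tracers reach these nodes within tens of minutes, so two hours is a reasonable default, while later samples increasingly reflect degradation and retained dye.

The injection could itself promote delivery. However, 5 µL is only about an eighth of the CSF volume, and although infusion briefly exceeds CSF production, it uses an existing drainage route. It may alter the amount and timing, but is unlikely to create an ability to take up protein. Substantial leakage into neck tissue would matter more, so the puncture site should be inspected.

Cell recovery also deserves attention. Straining releases sinus macrophages inefficiently, and subcapsular ones express little F4/80. This should lower the counts without erasing a positive result, since F4/80-positive medullary macrophages scavenge lymph-borne protein avidly. Brief collagenase digestion and CD169 staining would help if pilot yields are poor.

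The study can proceed as planned, and a labelled macrophage population is the likely result. Alternate groups during injection, keep anaesthesia duration consistent, and keep suspensions cold. Gate live, single CD45-positive, CD11b-positive, F4/80-positive cells, set the Alexa Fluor 647 threshold on vehicle macrophages, and report percentage positive, median intensity and recovered numbers per mouse. A clear shift supports acquisition of alpha-synuclein-derived material from CSF. It does not measure normal endogenous traffic, and claiming intact, internalised protein would require imaging and biochemical confirmation.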